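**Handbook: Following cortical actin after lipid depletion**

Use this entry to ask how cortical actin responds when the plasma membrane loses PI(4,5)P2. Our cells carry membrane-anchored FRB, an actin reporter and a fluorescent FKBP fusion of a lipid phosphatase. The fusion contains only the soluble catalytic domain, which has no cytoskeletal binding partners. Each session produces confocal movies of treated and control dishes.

1. Choose ordinary rapamycin recruitment. Proteins retained by actin, such as full-length DAAM1, may first need releasing with latrunculin A, but this soluble domain can already diffuse to its anchor.
2. Record a baseline, so that each cell provides its own reference.
3. Add 1 µM rapamycin alone, because latrunculin would disrupt the cortex under study.
4. Confirm membrane enrichment over the next few minutes to establish that the drug and anchor work.
5. Compare cortical actin with that in vehicle-treated dishes to account for handling and bleaching.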